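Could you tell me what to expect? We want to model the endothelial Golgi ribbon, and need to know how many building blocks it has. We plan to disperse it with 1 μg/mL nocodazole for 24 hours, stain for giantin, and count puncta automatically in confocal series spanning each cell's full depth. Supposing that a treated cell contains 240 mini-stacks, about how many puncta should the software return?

Most people would worry about missing puncta above or below the focal plane, but your full-depth imaging covers that.

I'm more interested in the assumption that taking a structure apart yields its smallest pieces. Any pieces that stay attached are scored once, so the count falls short even though nothing has been lost. Microbiologists meet this with Candida yeast lacking a wall-cutting enzyme: in rich broth the cells remain joined, and a whole cluster produces only one colony.

Your puncta are like those colonies, with mini-stacks as the cells. I'd be prepared for fewer than 240, which would give your model too few blocks, each too large.

Under your treatment, about half the endothelial Golgi objects can be stable-looking dimers. You would then see about 160 puncta, 80 single and 80 double, averaging 1.5 times the content of a stack. Experience elsewhere is mixed, so verify this in your cells.

Keep touching pairs as one object, deconvolve, and measure lengths. Allow about 0.6 μm per stack, scoring objects under 0.9 μm as one and those near 1.2 μm as two. Inspect anything bent or longer, and confirm pairing and unit length in a subset by electron microscopy. Then give your model the summed stack count, and report your dimer fraction beside it.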